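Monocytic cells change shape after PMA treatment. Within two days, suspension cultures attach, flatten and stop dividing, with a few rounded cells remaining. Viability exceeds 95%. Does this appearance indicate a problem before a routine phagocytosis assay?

No, this is what successful PMA differentiation looks like. Monocytic lines such as THP-1 and U937 attach, spread and stop dividing as they become macrophage-like. A few rounded cells are normal, and viability above 95% is reassuring.

Wash off the PMA and any floating cells gently with warm medium, then rest the culture in PMA-free medium for at least 24 hours so that the acute activation subsides. Keep the seeding density, PMA dose and rest period the same between experiments, since all three affect uptake.

For the assay, about ten particles per cell for one to two hours at 37°C is a reasonable start. Include a control on ice or pretreated for 30 minutes with 5 to 10 µM cytochalasin D to distinguish binding from engulfment. With fluorescein-labelled bacteria or zymosan, trypan blue will quench the outside signal. If you are reading by flow cytometry, lift the cells with Accutase, as they stick firmly and scraping damages them.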